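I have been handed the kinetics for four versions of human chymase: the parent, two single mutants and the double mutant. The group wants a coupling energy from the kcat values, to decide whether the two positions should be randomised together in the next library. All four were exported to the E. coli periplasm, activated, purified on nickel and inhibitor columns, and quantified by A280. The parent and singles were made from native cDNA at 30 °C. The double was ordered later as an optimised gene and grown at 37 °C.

The double mutant is the only corner of the cycle with its own gene version and growth temperature. In a disulphide-bonded protease, that history could shift apparent kcat severalfold. The inhibitor column does not reassure me, since a molecule can bind it, absorb at 280 nm and still cut poorly.

The quantity they want is ΔΔG = −RT ln[(kcat,double × kcat,parent)/(kcat,A × kcat,B)]. A threefold bias in one corner contributes about 2.7 kJ/mol at 25 °C, enough to make independent positions look coupled. So the proteins have to come before the arithmetic.

1. I will rebuild the double in the native cDNA, touching only its two codons.
2. I will purify the parent from 30 °C and 37 °C cultures and let specific activity pick the temperature. The more productive culture may give the worse enzyme.
3. All four will then share that temperature, strain, induction and purification. If the double expresses badly, I will grow more flasks.
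4. I will aim for three separate preparations of each and carry their scatter into the coupling energy. Curve-fitting errors cannot reveal a poor batch.
5. Where titration is feasible, I will divide Vmax by active-site concentration and record active sites over total enzyme.
6. If rates turn down at high substrate, I will fit v = Vmax/(1 + Km/[S] + [S]/Ki). Should Km lie near Ki or my top concentration, I will build the cycle on kcat/Km, which still needs matched material.
7. Before we commit to a library, I will remake the set together at the other temperature and see whether the ratios hold.

I cannot rescue the old numbers with a correction factor. The effect rests on limited evidence from a different protease, its direction varies, and misfolding is only the presumed cause. Today I can report apparent constants, with a note that any coupling is confounded with how the double was produced.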